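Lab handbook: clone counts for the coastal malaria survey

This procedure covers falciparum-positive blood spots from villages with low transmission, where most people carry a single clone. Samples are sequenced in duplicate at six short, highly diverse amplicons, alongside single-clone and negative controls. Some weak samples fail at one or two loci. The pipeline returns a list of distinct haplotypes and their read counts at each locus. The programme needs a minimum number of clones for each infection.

Low transmission calls for caution when clone numbers are fitted to biallelic SNP calls with THE REAL McCOIL's categorical method. There, a generous maxCOI can give homozygous samples very high estimates. Our pipeline lists haplotypes that can be counted directly, so there is no fitted count or cap to cause that error. Follow the usual procedure.

1. Apply the validated read-depth and chimera filters, because amplification and sequencing errors can resemble extra clones.
2. Inspect the controls. Single-clone controls should show one haplotype per locus and negatives should be clean, which guards against noise and contamination.
3. Keep haplotypes found in both replicates, since random errors seldom repeat.
4. Take the largest haplotype count at any locus as the sample's result. Each haploid clone contributes one haplotype per locus, so at least that many clones are present.
5. Record how many loci worked. A failed locus cannot raise the count, although it may hide a clone.
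6. Report the counts as minima without truncating them to a local maximum, because clones can share haplotypes or fall below detection.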